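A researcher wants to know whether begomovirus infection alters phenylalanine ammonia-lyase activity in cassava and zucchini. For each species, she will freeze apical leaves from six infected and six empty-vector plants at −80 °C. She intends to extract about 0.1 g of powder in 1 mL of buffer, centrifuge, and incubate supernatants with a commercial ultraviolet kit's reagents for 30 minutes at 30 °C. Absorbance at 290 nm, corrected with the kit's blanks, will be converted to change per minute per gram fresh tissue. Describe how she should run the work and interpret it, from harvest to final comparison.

If this comparison failed despite normal blanks, I would look first at linearity. Leaf phenolics absorb at 290 nm, and subtraction cannot rescue a saturated detector or a reaction that has plateaued. But the roughly tenfold extract is diluted much further in the reagents, and substrate is normally in large excess. Total absorbance would need to approach roughly two to compress differences seriously, which seems unlikely. A brief time course and twofold dilution for each species would confirm this.

I also wonder about phenolics inactivating the enzyme, especially in cassava, but prompt, cold extraction should keep that loss small.

I would therefore proceed as planned, harvesting matched apical leaves at the same time of day, confirming infection and snap-freezing them. She should weigh the powder frozen, extract on ice, centrifuge cold and incubate both groups together, reading against the kit's blanks in quartz or UV-transparent plates. She then divides the corrected absorbance change by 30 minutes and by the grams of tissue represented in the aliquot. Comparing six infected with six control plants within each species, I would read a higher or lower rate as an infection-associated change in extractable enzyme activity per gram fresh tissue.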